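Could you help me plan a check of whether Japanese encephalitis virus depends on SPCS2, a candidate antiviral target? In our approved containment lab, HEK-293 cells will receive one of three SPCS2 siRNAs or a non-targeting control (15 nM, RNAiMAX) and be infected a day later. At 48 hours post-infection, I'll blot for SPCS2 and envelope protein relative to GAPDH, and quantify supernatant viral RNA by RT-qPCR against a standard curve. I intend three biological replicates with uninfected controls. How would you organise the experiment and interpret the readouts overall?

Your design should answer the question. Run all four siRNAs, infected and uninfected, side by side on three separate days. Normalise each experiment to its non-targeting control and compare RNA copies on a log scale. If at least two siRNAs lower SPCS2 and supernatant viral RNA, ideally in step with knockdown, conclude that SPCS2 supports virus production in these cells.

Transfection toxicity could lower yield by leaving fewer healthy cells, but 15 nM with RNAiMAX is mild for HEK-293, and your control gets the same treatment. Cell loss sufficient to explain a severalfold drop would be obvious in the uninfected monolayers and lysate protein yields, so it is unlikely to mislead you.

If envelope relative to GAPDH also falls, less viral protein is accumulating per cell, consistent with reduced production or spread. Lower supernatant RNA with preserved envelope points towards assembly or release, which would suit a signal peptidase subunit. Unchanged readouts despite good knockdown argue against strong dependence at that level of depletion, whereas poor knockdown is uninformative.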